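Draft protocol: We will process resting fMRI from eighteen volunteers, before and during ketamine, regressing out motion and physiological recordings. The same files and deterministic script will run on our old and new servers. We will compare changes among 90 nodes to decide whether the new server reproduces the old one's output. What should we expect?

Comments: Only one clean-up is used, and agreement under a fixed method can conceal dependence on it. Predicted plankton feeding modes, for example, can change with the database used to identify their RNA. With ketamine, this regression tends to give increases where removing independent noise components can give decreases.

That would matter for a claim about the brain. Your question concerns the servers, and any leftover artefact enters both calculations identically. Expect agreement to within rounding if the installation is sound.

1. Set a numerical tolerance.
2. Run the script as drafted on both machines.
3. Accept the new server if the connectivity changes match within that tolerance.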